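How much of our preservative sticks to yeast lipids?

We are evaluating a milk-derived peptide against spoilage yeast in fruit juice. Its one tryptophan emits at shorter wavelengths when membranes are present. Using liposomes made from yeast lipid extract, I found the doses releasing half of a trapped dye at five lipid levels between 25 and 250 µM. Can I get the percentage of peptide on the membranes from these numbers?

Best answer: Those doses give only apparent binding. Even an excellent linear fit can yield a partition coefficient severalfold above the fluorescence value, though evidence is sparse and your lipids need their own comparison.

Collect tryptophan spectra from equivalent dye-free mixtures and subtract liposome blanks. Resolve each into two log-normal bands, one adjustable and one with the position and width of peptide in buffer. Convert the latter's amplitude to free concentration using a known peptide-only reference. The percentage bound is 100 × (1 − free/total). Repeat across your doses and lipid levels, because the coefficient can change non-monotonically with both.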